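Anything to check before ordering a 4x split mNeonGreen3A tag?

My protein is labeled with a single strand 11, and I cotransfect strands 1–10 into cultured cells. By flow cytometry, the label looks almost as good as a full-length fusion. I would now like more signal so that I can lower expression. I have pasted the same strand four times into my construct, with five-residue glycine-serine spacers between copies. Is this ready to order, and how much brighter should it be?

Your cytometer sees only the strands that have captured a large fragment and become fluorescent. A lone strand does that well, but tandem native copies probably pair up with each other instead. Expect only around 30 percent more signal from your design, spacers notwithstanding.

I would order a small panel. In every copy, keep positions 1–13 and lose the aspartate and two methionines at the end. The barrel hardly needs them, and modeling implicates the methionines in the sticking, although that remains unproven. Then make four versions by adding either one or two terminal aspartates, with or without a phenylalanine-to-tyrosine change at position 12. Leave your spacers alone.

Test these as 4x arrays on a folded carrier such as H2B, next to your current design. Single copies won't tell you which edits help. Put a reference color on the tag transcript, use four times as much separately marked 1–10 plasmid, and hold total DNA fixed. Gate on that marker and rank by median split/reference ratio, using your full-length fusion as a benchmark. Reject anything that shifts the spectrum or clumps in bright cells.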